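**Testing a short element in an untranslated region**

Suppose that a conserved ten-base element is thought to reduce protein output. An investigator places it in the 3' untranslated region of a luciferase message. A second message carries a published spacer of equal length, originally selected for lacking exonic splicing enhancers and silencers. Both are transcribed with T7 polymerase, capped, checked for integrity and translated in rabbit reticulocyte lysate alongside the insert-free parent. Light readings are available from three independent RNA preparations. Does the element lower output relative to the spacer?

The ordinary comparison answers this question. For each preparation, subtract the reading of lysate without RNA, and divide the element's signal by the spacer's at equal RNA input. Take the logarithms of these ratios, test their mean against zero, and report the fold change with a confidence interval. The parent shows whether adding the spacer changes output.

The spacer's origin would deserve more attention in a splicing assay. A sequence cleared only of exonic motifs can still hold an intronic regulatory element. Placed between competing splice sites, such an element usually suppresses the site nearer the intron, making an equally suppressive candidate seem inactive. Those assays need controls screened against conserved intronic motifs, and a baseline drawn from several unrelated sequences.

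These messages, however, are made in a tube and translated directly. They undergo no splicing, so a hidden splicing element has no choice of sites to influence. Screening for intronic motifs would add nothing to the interpretation. Keep the spacer, complete the comparison, and state the result as an effect on protein output in lysate.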